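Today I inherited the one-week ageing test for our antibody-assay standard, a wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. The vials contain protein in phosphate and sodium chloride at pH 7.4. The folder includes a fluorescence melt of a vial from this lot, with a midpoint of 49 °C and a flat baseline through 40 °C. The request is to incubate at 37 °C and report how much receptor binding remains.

My first question is whether 49 °C describes the protein as it will sit in the incubator. I would doubt it if the number came from plain buffer and the vials contained detergent. In 0.75% CHAPS, this construct melts at roughly 37 °C, and I would hold it near 25 °C to avoid unfolding half of it. CHAPS is only the likely explanation, and detergent effects run in both directions, so any such formulation needs checking with its own curve.

These vials contain just phosphate and salt, though, and the curve comes from the very material I will incubate. There is no detergent shift to allow for. The requested temperature is 12 °C below the relevant midpoint and lies on the flat baseline.

I will go ahead at 37 °C. Reference vials go into the −70 °C freezer today, and I will take samples now and on days 1, 3 and 7. I will assay each beside the reference and report the percentage of binding retained.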